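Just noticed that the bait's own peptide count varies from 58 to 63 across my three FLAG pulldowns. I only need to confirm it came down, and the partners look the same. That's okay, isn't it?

Yes, that's fine. A range of 58 to 63 is only about 4% either side of the middle, well within normal run-to-run variation, because the mass spectrometer picks a slightly different set of peptides each time. The bait clearly came down in all three, and with the same partners appearing, you can carry on.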